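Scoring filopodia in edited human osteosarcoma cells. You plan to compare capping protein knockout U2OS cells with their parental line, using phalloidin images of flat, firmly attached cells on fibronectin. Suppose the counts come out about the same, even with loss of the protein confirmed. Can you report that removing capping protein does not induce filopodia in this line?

Test the surface first. In NIH 3T3 fibroblasts, fibronectin conceals this phenotype: knockouts accumulate stress fibers and focal adhesions on it, yet form many filopodia on bare glass or poly-L-lysine. Other strongly adherent lines, including U2OS, might do likewise.

Replate both genotypes on uncoated glass and on fibronectin (20 µg/mL, one hour), using equal serum and plating times. Wash and fix gently to retain loosely held cells, then stain and count. Record movies to verify that projections elongate outward, because retraction fibers look similar in still images.

Use the excess of knockout over parental counts to choose your next step.

- If there is no excess on either surface, try poly-L-lysine. Glass gathers matrix proteins, so masking is not yet excluded. Restrict any negative report to the surfaces you used.
- If there is a clear excess of similar size on both, continue with fibronectin alone.
- If the excess is greater on glass, fibronectin is masking it, whatever the mechanism. Keep both surfaces and state where the filopodia appear.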